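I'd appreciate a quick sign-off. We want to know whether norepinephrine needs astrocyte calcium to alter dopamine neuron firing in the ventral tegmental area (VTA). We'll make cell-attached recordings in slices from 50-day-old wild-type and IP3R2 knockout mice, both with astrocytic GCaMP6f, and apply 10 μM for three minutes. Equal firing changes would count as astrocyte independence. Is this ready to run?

Washing out the neuron's contents would be the common concern, but cell-attached recording avoids it.

The weak point is that a missing gene stands in for a missing activity, which nobody measures. If a related protein sustains some of that activity, the downstream effect may survive, and an unchanged outcome excludes very little.

Here the activity is astrocyte calcium release. In the VTA it can persist without IP3R2, probably through other IP3 receptors. What remains might be enough to influence your neurons, in which case you would dismiss astrocytes while they were still doing the job.

Add an imaging stage before you start. Nearly all wild-type somata can respond to your dose, but findings conflict between labs for reasons still unknown, so verify this in your slices. If nothing happens, try hippocampal astrocytes as a positive control.

Next, image knockouts under the same conditions, with TTX for this stage only. Be prepared for about nine in ten somata to respond, with a steady elevation roughly a third as tall as the wild-type oscillations. Using a pre-drug baseline, compare waveform, maximum ΔF/F0 and area under the curve for the minute following onset.

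If a response remains, report equal firing changes only as showing that IP3R2 isn't required. To test the astrocytes more directly, knock down their α1 receptors selectively, and confirm by imaging that their response has gone.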